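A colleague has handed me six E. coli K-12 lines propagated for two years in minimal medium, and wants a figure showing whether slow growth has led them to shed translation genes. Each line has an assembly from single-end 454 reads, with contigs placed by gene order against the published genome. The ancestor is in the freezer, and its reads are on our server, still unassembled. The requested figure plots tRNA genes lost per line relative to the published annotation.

That subtraction could show about forty losses in a line that has lost nothing. With reads of a few hundred bases, I should expect an intact K-12 genome to yield only about half its tRNAs. Contigs end at repetitive tRNA clusters and rRNA operons, and placement by gene order rejects small fragments. Usually the entire cluster goes, without even one copy remaining, which would look convincingly like a deletion. Finding it in all six lines would look like parallel evolution.

So I'll assemble the ancestor with identical settings first, along with any other trusted controls, and scan the ordered sequence in every case. Their median becomes my baseline. I anticipate something in the mid-forties, but that expectation rests on one pipeline and needs this check. I'll also run my predictor on the published genome.

Next I'll align each line to the reference. Absences at shared repeat breaks get scored as unresolved. Solitary tRNAs missing from unique sequence become candidates for follow-up. Deeper sequencing of this type cannot settle the unresolved loci, so any claim about them needs reads spanning each repeat.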